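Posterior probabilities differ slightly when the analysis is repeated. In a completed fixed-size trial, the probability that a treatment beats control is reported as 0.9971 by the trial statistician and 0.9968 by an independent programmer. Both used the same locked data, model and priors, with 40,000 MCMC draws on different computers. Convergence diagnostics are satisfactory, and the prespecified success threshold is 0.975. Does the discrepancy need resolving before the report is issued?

No, the difference is consistent with ordinary Monte Carlo variation. With 40,000 independent draws, a probability near 0.997 has a standard error of about 0.0003, and the difference between two runs has one of about 0.0004. Autocorrelation usually makes these somewhat larger. Your gap is 0.0003, and both estimates clear 0.975 comfortably.

Issue the report using the trial statistician's result, rounded to 0.997 if your reporting conventions allow. Note in the validation record that independent reproduction agreed within Monte Carlo error, and archive both values with the seeds and software versions. No further draws are needed.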